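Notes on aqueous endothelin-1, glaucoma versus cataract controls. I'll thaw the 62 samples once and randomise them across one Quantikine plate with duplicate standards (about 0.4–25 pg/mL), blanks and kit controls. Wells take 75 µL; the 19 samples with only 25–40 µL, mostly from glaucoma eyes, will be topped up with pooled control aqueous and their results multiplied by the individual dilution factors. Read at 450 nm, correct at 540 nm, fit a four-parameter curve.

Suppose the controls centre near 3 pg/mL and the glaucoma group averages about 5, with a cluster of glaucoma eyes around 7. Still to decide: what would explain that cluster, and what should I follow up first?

The cluster is most likely the topped-up samples, inflated by my own calculation. The first thing to check is whether the eyes near 7 pg/mL are among those 19, and whether the smallest volumes give the highest results.

Multiplying by the dilution factor only works if the diluent contains no endothelin-1. Pooled control aqueous contains about 3 pg/mL, so I would be scaling up the pool's peptide and crediting it to the patient. With a dilution factor D, the reported value equals the true value plus 3 × (D − 1).

A sample that really contains 3 pg/mL still reads 3 after topping up. It would be reported as about 5.6 if I started with 40 µL, 7 with 32 µL and 9 with 25 µL. Entirely normal eyes would therefore land right on the cluster. Since most short samples come from glaucoma eyes, this also raises that group's mean and could explain much or all of the gap between 5 and 3.

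I could wonder whether the assay responds proportionally to dilution, but aqueous mixed with aqueous changes the matrix little, and the readings sit well within the curve. The added peptide produces this error even in a perfectly linear assay.

As the plate has not been run, I'll use the kit's calibrator diluent instead, check dilution recovery on spare pooled aqueous, and preferably dilute every sample threefold. A typical control would then read about 1 pg/mL, still above the lowest standard.

If I keep the pool, I must measure it on the same plate and calculate the true value as D × reading − (D − 1) × pool concentration. I'll then compare the groups again, also using the undiluted samples alone. Only a cluster that survives this correction would justify looking at glaucoma subtype, pressure or medication.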